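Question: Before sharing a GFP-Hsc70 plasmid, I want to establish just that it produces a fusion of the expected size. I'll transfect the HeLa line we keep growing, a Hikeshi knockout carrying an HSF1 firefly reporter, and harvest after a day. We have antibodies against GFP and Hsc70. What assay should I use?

Best answer: You're expressing a protein in cells that lack its carrier, which can make a good construct look dead by keeping the product from its site of action. In your line, excess Hsc70 without a nuclear localization signal stays largely outside the nucleus. It increases the reporter signal it would be expected to reduce, possibly by stabilizing cytoplasmic luciferase.

That misleads only when the answer depends on arrival, though, and you're asking about size. The fusion weighs the same in either compartment. Lyse whole cells in SDS sample buffer and run an ordinary immunoblot beside an untransfected sample. A new band near 100 kDa, recognized by both antibodies, is all you need.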